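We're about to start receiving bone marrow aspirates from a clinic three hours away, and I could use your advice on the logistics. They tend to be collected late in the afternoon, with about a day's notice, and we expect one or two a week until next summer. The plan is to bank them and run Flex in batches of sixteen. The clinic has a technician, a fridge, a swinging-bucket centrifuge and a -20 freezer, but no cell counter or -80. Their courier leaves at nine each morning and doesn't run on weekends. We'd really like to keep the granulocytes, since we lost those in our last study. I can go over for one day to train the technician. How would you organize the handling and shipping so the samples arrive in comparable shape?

I'd have the technician fix every sample on the day of collection, then ship it cold for you to count and bank. Granulocytes deteriorate overnight and survive live freezing poorly, so prompt fixation matters most.

Collect the first pull into EDTA, keep it at room temperature and start within an hour. Without a counter, use a set volume, around 0.25 mL in each of two tubes, aiming below 10 million cells per mL of fixative. Skip Ficoll, which removes most mature granulocytes. Lyse red cells in ten volumes of ammonium chloride buffer for about ten minutes, spin at 300 to 400 g for five minutes, wash gently and strain.

Resuspend each pellet in 1 mL of fresh Flex fixation buffer for one hour at room temperature. Spin at 850 g, resuspend in 1 mL of cold quenching buffer, add 0.1 volume of prewarmed Enhancer and refrigerate. Check these against your kit version. Cells keep this way for up to a week, so Friday's sample can leave on Monday. Ship with refrigerated packs and a temperature logger, and never freeze the cells at -20.

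On arrival, count with a fluorescent nuclear stain, add glycerol to 10% and store at -80 °C. Sixteen samples will take two to four months, within the six months I'd allow for storage. Balance study groups across batches and keep the second tubes as backups.

If the technician can't stay two hours, fix in the fridge for 16 to 24 hours and quench when the courier arrives. That only works with Monday to Thursday collections or Saturday cover, so choose one method for the whole study.

Bring aliquoted reagents and a one-page checklist to the training, and have the technician process a practice sample. Ask them to log collection, fixation and quench times and make a fresh smear each time. Before banking many, run two pilot samples against those differentials, lowering the UMI cutoff, since default cell calling can discard neutrophils.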